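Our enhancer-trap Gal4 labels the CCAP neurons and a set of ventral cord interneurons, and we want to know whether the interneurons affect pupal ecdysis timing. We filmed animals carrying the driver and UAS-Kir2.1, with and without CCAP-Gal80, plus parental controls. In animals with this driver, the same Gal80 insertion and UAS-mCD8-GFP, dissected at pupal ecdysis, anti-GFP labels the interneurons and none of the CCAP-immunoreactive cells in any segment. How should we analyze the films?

Go ahead with the usual comparison of the genotypes you have. A Gal80 line can fall short in its namesake cells when it supplies too little repressor for a particular driver, as CCAP-Gal80 does with MIP-Gal4 in abdominal neuromeres 1–4. That calls for trying a co-expressed gene's promoter. Your staining, however, shows suppression of your own driver in every segment at the stage you score, with the targets still labeled. You have no reason to change lines.

1. Score the time from pre-ecdysis onset to ecdysis onset, blind to genotype.
2. Keep animals that never switch, treating their times as censored at the end of filming.
3. Compare the animals carrying driver, Kir2.1 and CCAP-Gal80 with each parental control, reporting effect sizes and confidence intervals. Use a time-to-event analysis if any times are censored.
4. Compare them with the animals lacking Gal80 to see what sparing the CCAP cells restores.

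A shift in the same direction relative to both parents supports a timing role for the neurons that remain silenced.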